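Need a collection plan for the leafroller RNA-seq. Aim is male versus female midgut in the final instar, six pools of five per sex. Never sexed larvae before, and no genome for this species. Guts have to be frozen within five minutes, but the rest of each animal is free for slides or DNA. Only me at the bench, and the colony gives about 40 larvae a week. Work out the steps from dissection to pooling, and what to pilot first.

Freeze each midgut individually, sex the carcass afterwards, and pool only once the calls are secure. I'd use testes, backed up by sex chromatin, since neither needs a genome.

Spend the first week piloting on 20 final-instar larvae. Look for paired testes dorsally around abdominal segment five, and score Malpighian tubules blind for the female's dark nuclear body. In some leafrollers it becomes tiny or invisible by this instar, so calling negatives male could put females in your male pools. Unless larvae with ovaries reliably show it, use gonads alone, confirming ovaries in females. Time the dissections and check RNA quality from four guts.

1. Choose feeding larvae at a fixed age, such as day two of the final instar, at the same time of day.
2. Chill one larva and dissect it in cold PBS, leaving the tubules with the carcass.
3. Remove the gut contents, rinse, and freeze the midgut in a numbered tube in liquid nitrogen. Store at −80 °C.
4. Check the gonads, calling a male only when you see testes. If sex chromatin passed the pilot, fix the tubules briefly in Carnoy's and stain for five minutes in lactic acetic orcein. Keep the carcass in ethanol.
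5. Collect about 80 larvae over three weeks, eight to ten per session, excluding ambiguous ones.
6. Make two pools of five per sex from each week, so that week isn't confounded with sex, and extract in mixed batches.

Judge RNA by its trace, because insect 28S rRNA often splits on heating and can give misleading integrity scores.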